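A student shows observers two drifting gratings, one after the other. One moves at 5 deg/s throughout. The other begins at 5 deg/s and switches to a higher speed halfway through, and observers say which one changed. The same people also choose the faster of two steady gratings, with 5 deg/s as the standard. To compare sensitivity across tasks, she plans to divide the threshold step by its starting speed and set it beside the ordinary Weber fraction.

**Question 1. When does using the whole step exaggerate a threshold through scoring alone?**

This happens when the changing stimulus starts below the constant one and finishes equally far above it. Observers can then compare final speeds, which differ by just half the step. Quoting the whole step makes an equally sensitive person appear around 1.4 to 2 times poorer, depending on strategy.

**Question 2. Does that apply to these gratings?**

It does not, because both begin at 5 deg/s. The whole step is exactly the gap between their final speeds, and the starting speed is the standard. A switch from 5 to 6 deg/s is 20% whether measured within the changing grating or against the constant one.

**Question 3. How should she proceed?**

She should follow her plan. She fits accuracy against step size in one task and speed increment in the other, reads both thresholds at the same percentage correct, and divides each by 5. She then compares them within observers, with a confidence interval. Halving the step would wrongly double the apparent sensitivity.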